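Dear student,

A quick look at young adult worms expressing human APOE4 might persuade you that their egg-laying neurons are healthy, since the cells are present and their axons unbroken. Yet egg laying fails, and the axons develop hooks and kinks that nobody can explain. Insist on an outcome that damage needn't produce, and you miss the damage.

That brings me to your project.

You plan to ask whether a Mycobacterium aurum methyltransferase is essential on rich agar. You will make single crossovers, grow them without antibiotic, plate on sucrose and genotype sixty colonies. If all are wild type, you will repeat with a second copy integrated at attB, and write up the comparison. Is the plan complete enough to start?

You too are insisting on an extra outcome, which lets real cases slip past. As a damaged neuron needn't break, a viable mutant needn't turn up after recombination, competition and counterselection. The second copy could simply improve its chances, and you would overstate the gene's importance. This false verdict is possible in M. smegmatis, for uncertain reasons, so I would check for it in M. aurum.

Deleting a gene only in a merodiploid leaves open whether the null can live. Please add a final stage in which you replace the integrated copy with an empty, differently marked attB vector. Run an equal amount of gene-carrying vector as a control, select for the new marker only, and verify the replacements. Similar yields would give you a viable null. Claim essentiality only if the control swaps in and the empty vector doesn't.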